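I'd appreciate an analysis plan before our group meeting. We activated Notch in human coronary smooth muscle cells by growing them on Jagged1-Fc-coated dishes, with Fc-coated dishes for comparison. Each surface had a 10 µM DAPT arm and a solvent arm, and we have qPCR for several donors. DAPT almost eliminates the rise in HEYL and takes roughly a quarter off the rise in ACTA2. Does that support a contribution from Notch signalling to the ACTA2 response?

It does, if the effect holds across donors, and you can work with the data you already have.

The setting in which I would distrust a one-quarter reduction is Yoda1 stimulation. There, DAPT can blunt calcium entry upstream of Notch, making a weaker trigger look like pathway dependence. You supplied Jagged1, which acts on the receptor itself, so that effect gives you no reason to add calcium imaging.

Start by expressing each donor's values relative to that donor's Fc-plus-solvent sample. Call the Jagged1-minus-Fc difference S in the solvent arm and D in the DAPT arm. The share removed is (S − D) / S. Plot it for every donor, give a confidence interval, and compare S with D in a paired analysis. Present HEYL next to ACTA2 as evidence that the ligand and the inhibitor both worked.

At the meeting, say that Jagged1-induced ACTA2 expression is partly sensitive to γ-secretase inhibition, supporting a Notch contribution. Leave the particular receptor unnamed, because DAPT does not distinguish among them.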